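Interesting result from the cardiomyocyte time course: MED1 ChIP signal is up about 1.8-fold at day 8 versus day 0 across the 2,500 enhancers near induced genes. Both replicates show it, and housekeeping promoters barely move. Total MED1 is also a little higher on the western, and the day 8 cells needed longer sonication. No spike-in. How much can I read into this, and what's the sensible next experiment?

You may well have a real relative gain of MED1 at those enhancers. Agreement between replicates and flat housekeeping promoters argue against a uniform change in IP efficiency. I wouldn't treat 1.8-fold as an absolute change in occupancy, though, or as evidence that MED1 drives induction.

The main concern is chromatin preparation, since longer sonication can affect recovery differently at enhancers and promoters, and newly opened enhancers may yield more DNA before the IP. Profile each day's matched input there, and check that ChIP reads per input read rise without an input dip explaining it. Higher MED1 abundance may also contribute, and scaling by read depth can hide a global shift. Compare the same ratio at enhancers near unchanged and repressed genes, matched for starting signal. A gain confined to induced enhancers fits selective recruitment, though nonspecific pulldown can also rise with activity. Make sure the 2,500 weren't chosen from day 8 peaks alone, which would inflate the difference.

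Next, I'd repeat days 0 and 8 with three independent differentiations, adding a fixed amount of foreign chromatin per cell equivalent before the IP. Drosophila chromatin with its own spike-in antibody works well. Isolate nuclei first to help the cardiomyocytes shear, and match fragment sizes, because a spike-in won't correct shearing differences. ChIP-qPCR at six to ten enhancers plus controls, as percent input, is an economical check before sequencing.

If shearing stays unequal, try CUT&RUN. If the gain holds, acute MED1 depletion followed by nascent RNA measurement would test whether it matters for transcription. Check that depletion also removes the ChIP signal, to confirm that it comes from MED1.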